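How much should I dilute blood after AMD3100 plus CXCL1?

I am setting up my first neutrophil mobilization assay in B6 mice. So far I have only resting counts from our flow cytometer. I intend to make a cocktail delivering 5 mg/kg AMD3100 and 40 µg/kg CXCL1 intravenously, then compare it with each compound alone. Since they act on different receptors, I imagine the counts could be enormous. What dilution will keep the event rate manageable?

You will probably need only about twofold more dilution than for single-agent samples, but **please do not inject that cocktail**. Those doses are tolerated individually, yet delivered at once they can kill mice quickly, ordinary B6 included. They have been tolerated with AMD3100 going in 20 minutes ahead of CXCL1.

Here is how I would run it.

1. Start with a handful of animals, your intended routes, and humane endpoints decided in advance.
2. Get a small baseline bleed from every mouse.
3. Prepare two syringes. Inject AMD3100, wait the full 20 minutes, and then give intravenous CXCL1. Using two syringes in quick succession defeats the purpose.
4. Stay with the mice and watch them continuously after the second injection. If any looks distressed, halt and revisit the dose, route and interval.
5. Inject every comparison group twice on that same clock, with vehicle replacing whichever compound is omitted. State which injection is time zero. I would use the second.
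6. Locate the peak with small bleeds at one, two and three hours.
7. Work out fold mobilization as absolute neutrophils divided by the same mouse's baseline. Keep absolute numbers in your report, because a mouse that starts low gives a flattering ratio.

As for the event rate, the effects roughly add. Each compound gives something like an eightfold increase, and the staggered pair gives about 10- to 14-fold. Refine your dilution from those first animals.

The lethality is not well documented or explained, and it may not hold everywhere, since labs report mixed outcomes. Its likelihood in unirradiated mice is unknown, and it may not apply to lower doses, subcutaneous dosing or other CXCR2 agonists. I also cannot vouch for shorter gaps or reversing the order. Waiting costs little, so do it, and check that your own combination mice remain well and outcount both single-agent groups.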